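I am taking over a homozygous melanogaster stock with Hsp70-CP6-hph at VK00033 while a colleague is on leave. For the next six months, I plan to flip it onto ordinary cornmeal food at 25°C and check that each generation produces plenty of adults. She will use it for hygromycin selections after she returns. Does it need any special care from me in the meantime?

Keep it just as you propose. This genotype needs heat shock during development when it is being selected on hygromycin B, because it is otherwise insufficiently resistant. Your flies will be growing on ordinary cornmeal food, so they have no drug to resist, and a homozygous stock passes on the insertion without selection. Heat is needed only for the generation that your colleague eventually rears on hygromycin, and applying it now would put flies at risk for no benefit. Flip the stock on your normal schedule and leave it at 25°C.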